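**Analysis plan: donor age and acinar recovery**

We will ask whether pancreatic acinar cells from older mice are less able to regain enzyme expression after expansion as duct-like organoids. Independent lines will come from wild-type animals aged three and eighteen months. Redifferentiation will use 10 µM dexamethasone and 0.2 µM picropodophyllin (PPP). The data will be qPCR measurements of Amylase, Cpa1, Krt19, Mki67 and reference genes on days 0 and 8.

**Eligible cultures.** The age comparison will use cultures from which both drugs were removed on day 4. In expanded adult mouse organoids, exposure through day 8 prevents the strong late increase in Amylase and Cpa1 mRNA. Dosing until harvest could therefore leave both groups low and conceal a difference in their capacity to recover.

**Expansion.** Lines will start from clusters and be compared at the same early passage. All will grow with 50 ng/mL EGF, 10% R-spondin1 conditioned medium, 4 µM CHIR-99021, 0.5 µM A83-01 and 0.25 µM CP-673451.

**Treatment.** The base will be EGF-free Advanced DMEM/F12 containing B-27, HEPES, GlutaMAX, nicotinamide and N-acetylcysteine (1 mM each), DAPT (5 µM), CHIR-99021 (4 µM), CP-673451 (0.25 µM), and JNK-IN-8, IDE1, DMH1 and tofacitinib (2 µM each). Dexamethasone and PPP will be present for days 0–4, followed by complete base alone for days 4–8. Parallel wells will receive base and vehicle on matching feeds.

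**Calculation.** For each enzyme transcript, ΔCt will be its Ct minus the mean reference Ct. Log2 induction will be day 0 ΔCt minus day 8 ΔCt. We will average wells within each mouse and estimate the difference between ages with a 95% confidence interval. Day 8 expression will also be shown, so that unequal baselines are visible. Krt19 and Mki67 decline on either schedule and will not count as evidence of maturation. If treated wells fail to exceed controls, we will review passage, expansion medium, genotype and drug activity.

**Interpretation.** Conclusions will concern partial mRNA recovery under this schedule, which is not known to be optimal at either age, and will not extend to secretion. Whether prolonged dosing suppresses expression through altered cell state or accumulated stress remains open, but removal is effective regardless. We will test the age effect on day 8 Amylase and Cpa1 from wells with a recorded day 4 withdrawal.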